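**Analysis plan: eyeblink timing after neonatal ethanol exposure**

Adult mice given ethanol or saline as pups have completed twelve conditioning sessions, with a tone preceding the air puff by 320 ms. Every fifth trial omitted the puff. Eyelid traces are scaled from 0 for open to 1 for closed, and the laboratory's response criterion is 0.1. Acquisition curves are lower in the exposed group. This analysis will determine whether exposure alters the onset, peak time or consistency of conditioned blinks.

**Rationale.** The primary comparison will adjust for each trial's amplitude. Small movements unrelated to the tone can meet the criterion and will be overrepresented in the group that learned less. An unadjusted comparison could mistake them for impaired timing, however precisely onset is estimated.

**1. Measurement.** We will retain puff-omitted trials with a stable baseline and closure above 0.1, recording onset, peak time and peak amplitude between 50 and 650 ms. This window allows late responses while limiting opportunities for chance detections.

**2. Inspection.** Amplitude will be plotted against each latency by group, to distinguish large blinks peaking near 320 ms from small, dispersed events. Session one will serve as a reference with little learned timing. Running the detector on stimulus-free stretches will estimate the false detection rate.

**3. Primary model.** Onset and peak will each be fitted as:

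`latency ~ exposure + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`

Amplitude will not be centered within mouse or group, since the exposure effect would then remain unadjusted. A spline will replace the linear term if the relationship curves. If the groups' amplitudes barely overlap, we will label the adjusted estimate unreliable.

**4. Sensitivity.** We will refit once without amplitude and once with a criterion above the dispersed events, set by an analyst blind to exposure. A difference persisting among large responses of similar size will support a timing deficit. One removed by adjustment or the higher criterion will be described as possibly due to weak learning.

**5. Consistency.** Each mouse's latency standard deviation will be divided by its mean and compared between groups under both criteria, because adjusting means leaves the added scatter intact.

**6. Reporting.** Frequency, amplitude and adjusted timing will appear separately with confidence intervals. Unadjusted timing will accompany them, as adjustment can obscure a true effect on both size and latency. A nonsignificant difference will not be treated as proof of equal timing.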